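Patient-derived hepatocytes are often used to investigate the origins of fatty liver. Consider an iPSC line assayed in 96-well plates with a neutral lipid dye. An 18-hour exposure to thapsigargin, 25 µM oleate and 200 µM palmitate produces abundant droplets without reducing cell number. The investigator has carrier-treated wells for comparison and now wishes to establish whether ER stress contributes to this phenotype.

Chaperone rescue should be tested across a range of fatty acid loads. TUDCA may reduce lipid at 0–50 µM palmitate yet leave it unchanged at 200 µM, so testing only the strongest mixture can wrongly exclude ER stress. Part of the explanation is that heavy loads produce substantial lipid without any added stressor.

Combine 25 µM oleate with 0, 50, 100 or 200 µM palmitate. At each level, cross the presence or absence of 1 µM thapsigargin with the presence or absence of 500 µM TUDCA pretreatment. Add carrier and single-agent controls.

Let F denote lipid per cell with fatty acids alone, S the value with thapsigargin, and R the value with both agents. Then (S − F)/S is the stressor's share, and (S − R)/(S − F) is the portion of that share reversed. Confirm rescue at the lowest load that clearly separates S from F, and verify that TUDCA suppresses CHOP and spliced XBP1 near 4 hours. The thresholds are not established across donors and must be determined for each line.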